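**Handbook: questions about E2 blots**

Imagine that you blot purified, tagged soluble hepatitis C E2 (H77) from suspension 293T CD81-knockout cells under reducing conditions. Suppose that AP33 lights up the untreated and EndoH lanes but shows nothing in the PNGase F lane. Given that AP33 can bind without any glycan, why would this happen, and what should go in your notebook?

This is the normal pattern for this protein, and its cause remains unsettled. PNGase F changes glycosylated asparagine into negatively charged aspartate, whereas EndoH preserves the asparagine. Because Asn-417 borders AP33's contact residues, a change there may disturb binding. Poor transfer could also produce the blank.

1. **Stain a gel of the digest with Coomassie.** E2 remains visible at about 35 kDa, down from about 65, which shows that it survived.
2. **Include PNGase F by itself.** It runs at nearly the same size and can be confused with the product.
3. **Transfer two sets of untreated, mock-treated and digested E2 from an unstained gel.** The mock separates handling effects from enzyme action.
4. **Probe one set with AP33 and one for the tag.** If only the tag reveals digested E2, the protein transferred and recognition failed, although this does not identify the residue responsible.
5. **Record "not detected by AP33."** The blank alone cannot support "degraded" or "lost." For later digests, make the tag antibody the first probe you try.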